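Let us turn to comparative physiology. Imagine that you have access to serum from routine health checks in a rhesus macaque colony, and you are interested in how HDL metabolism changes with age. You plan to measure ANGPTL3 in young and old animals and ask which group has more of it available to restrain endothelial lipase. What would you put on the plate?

Most of you would choose a total ANGPTL3 kit, which counts chains whether or not they are assembled. But it takes a trimer to inhibit this lipase in vitro. Cultured cells mostly secrete trimers, yet in healthy human serum the commonest form is a full-length, probably inactive monomer. That is a human finding, so in macaques we have to check.

Use a single monoclonal for both capture and detection. Once you have caught a monomer by its only epitope, the detector has nowhere to bind. Clone 1G12 does this job for human serum.

For your monkeys, confirm that the clone recognises their protein. Then spike serum separately with wild-type trimer and monomeric L124A, and separate by size. You want two different peaks by total assay, with a clear same-antibody rise from wild type alone.

Next, run unspiked sera from both age groups in both assays, using one trimer calibrator and one feeding state. Measure ANGPTL3/8 separately, since it inhibits too. If the two assays agree, keep your kit. If the kit reads much higher, report trimers separately.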